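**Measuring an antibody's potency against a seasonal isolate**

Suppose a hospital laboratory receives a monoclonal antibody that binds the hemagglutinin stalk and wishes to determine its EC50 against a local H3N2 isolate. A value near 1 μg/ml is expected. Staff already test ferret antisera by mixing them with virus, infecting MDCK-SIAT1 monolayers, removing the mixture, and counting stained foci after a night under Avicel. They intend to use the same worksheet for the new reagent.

The worksheet needs one essential change: the Avicel must contain antibody. Foci grow by spread after entry, and stalk antibodies can act mainly during this period. Removing them with the inoculum can inflate the EC50 from a few times to well over tenfold.

Inoculate confluent 24-well cultures for one hour at 37°C to give 30 to 60 foci each. Replace the inoculum with 0.5% Avicel carrying eight threefold antibody dilutions, at final concentrations of 50 to 0.023 μg/ml. After 16 to 20 hours, stain nucleoprotein and count foci meeting a preset minimum of five cells. Obtain the EC50 by fitting 100 × (1 − treated foci / untreated foci) against log concentration, and report it with the timing and threshold.

Preincubation may be unnecessary, although evidence extends to only one antibody and cell line. Before omitting it, compare continuous, overlay-only and washout exposure in triplicate, taking washout up to 100 μg/ml. Divide each EC50 by the continuous value. An overlay-only ratio indistinguishable from one justifies the omission, and a high washout ratio shows that antibody is needed during replication.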